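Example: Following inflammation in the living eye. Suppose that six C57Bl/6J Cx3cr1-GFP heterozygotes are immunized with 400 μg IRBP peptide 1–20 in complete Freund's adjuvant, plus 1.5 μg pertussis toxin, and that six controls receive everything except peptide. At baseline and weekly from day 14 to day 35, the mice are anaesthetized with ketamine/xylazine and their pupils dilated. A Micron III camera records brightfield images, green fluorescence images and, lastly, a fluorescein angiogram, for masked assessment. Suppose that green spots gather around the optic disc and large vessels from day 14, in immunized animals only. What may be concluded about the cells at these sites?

Let's start with what could make a green spot. Inflammatory cells can autofluoresce, so we might be seeing unlabelled infiltrate, and the controls wouldn't reveal this because they lack the lesions. But that glow would have to rival Cx3cr1-driven GFP, which is bright enough to show individual microglia in a living eye. At exposures suited to GFP, fresh infiltrates in pigmented mice should be much dimmer, so autofluorescence is unlikely to explain the pattern.

Could we be seeing leaked fluorescein? The angiogram comes last, and a week is ample for the dye to clear, so we can set that aside too.

Next we ask what carries the label. Cx3cr1 marks resident microglia, perivascular macrophages, recruited monocytes and some dendritic cells, plus a minority of NK and T cells. Those lymphocytes are unlikely to dominate the signal, but the overlap among myeloid populations does limit how precisely we can name the cells.

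So we can conclude that Cx3cr1-expressing cells, predominantly myeloid, accumulate around the disc and large vessels from day 14 as part of peptide-dependent uveoretinitis. They are probably a mixture of microglia and recruited monocytes or macrophages. To separate those origins, we would need fate mapping or tissue staining with additional markers.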